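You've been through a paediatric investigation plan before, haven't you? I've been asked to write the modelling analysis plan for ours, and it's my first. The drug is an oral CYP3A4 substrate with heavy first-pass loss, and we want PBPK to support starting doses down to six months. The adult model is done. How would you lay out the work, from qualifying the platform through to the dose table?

I haven't been through one myself, but I would build the plan around the EMA's PBPK reporting guideline, stating the intended use and acceptance criteria first.

Qualify your software version against paediatric IV and oral data for several CYP3A4 substrates, including midazolam, down to six months. Then verify that the adult model separates gut from hepatic extraction, using IV, oral and interaction studies.

Scale to children with separate liver and intestinal maturation, testing alternatives for both, plus formulation and feeding effects. Set the gut curve explicitly, since in Simcyp v20 switching liver profiles also changes it (check your version). Gut maturation is uncertain, so test maturing, flat and above-adult curves against your oral qualification data.

Simulate several hundred subjects per age band, keeping infant bands narrow, against a justified adult exposure target.

Tabulate doses by weight band with predicted AUC, Cmax and 90% prediction intervals. Enrol older children first and prespecify model updates before dosing infants. Seek scientific advice early if infant qualification data are thin.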